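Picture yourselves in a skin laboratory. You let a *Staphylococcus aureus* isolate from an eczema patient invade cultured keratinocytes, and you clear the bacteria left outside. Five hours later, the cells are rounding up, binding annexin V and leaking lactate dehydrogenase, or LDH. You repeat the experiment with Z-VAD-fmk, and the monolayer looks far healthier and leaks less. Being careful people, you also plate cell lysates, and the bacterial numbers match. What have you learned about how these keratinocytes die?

If you answered "caspases kill them," you may have credited the host with the work of a bacterial enzyme. Z-VAD-fmk also inhibits staphopain A, a cysteine protease that *S. aureus* secretes. When the bacteria reach the cytosol, this protease promotes a death that looks like apoptosis, annexin V and all. It can account for the bulk of early lysis, so blocking just some of it could plausibly save many cells.

And your careful plating? It counts bacteria without telling you whether their enzymes work. Entry, phagosomal escape and early growth all proceed without staphopain A.

So begin by asking whether your microbe secretes anything in the class your drug targets. Here it does. Next, put the purified protease with a fluorogenic substrate and a dilution series of drug that brackets your culture dose. Run vehicle alone, a blank without enzyme, and E-64 as the positive inhibitor control.

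Then infect with three strains: wild type, a protease mutant and its complemented partner. Give each drug or vehicle. You need real infections, since protease poured onto cells won't reproduce this killing. Subtract the matching uninfected readings, divide drug LDH by vehicle LDH, and take that from one. That is your protection. Keep collecting until the mutant does measurable damage, perhaps ten hours, because its killing is merely postponed.

Does protection survive in the mutant? Then another target exists. Does it vanish? Then either you were inhibiting staphopain A, or caspases act downstream of it. To decide, knock out the caspases, and film whether they switch on before the membrane breaks. A late signal proves little.

These controls rest on logic and still need testing. We know the drug inhibits the purified enzyme, but not how much rescue that explains in cells. Until you find out, report the size and timing of the rescue, name both targets, and leave caspase dependence open.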